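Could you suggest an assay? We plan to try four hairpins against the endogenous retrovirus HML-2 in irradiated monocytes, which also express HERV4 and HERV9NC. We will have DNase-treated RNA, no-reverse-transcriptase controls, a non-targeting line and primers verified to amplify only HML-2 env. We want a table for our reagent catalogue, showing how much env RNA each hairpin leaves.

Genomic DNA is the usual worry with multicopy elements, but your DNase step and controls deal with it. Your design also resembles those in which an inhibitor reaches beyond its label, and a shared output credits everything to the named target. The drug JNJ303 lengthens zebrafish cardiac action potentials while barely blocking its nominal channel, probably by acting elsewhere. Likewise, HML-2 knockdown can lower distant retroviral families, possibly through inflammatory feedback, so a claim about interferon would require measuring them.

That error needs a readout to which the other families contribute. Your table reports only HML-2's own RNA, and your primers see nothing else.

Ordinary RT-qPCR is therefore right, with no panel of other families. Run three independent cultures per hairpin, normalise to stable reference genes and the non-targeting line, and list the remaining fraction, 2^(−ΔΔCt), with its confidence interval.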